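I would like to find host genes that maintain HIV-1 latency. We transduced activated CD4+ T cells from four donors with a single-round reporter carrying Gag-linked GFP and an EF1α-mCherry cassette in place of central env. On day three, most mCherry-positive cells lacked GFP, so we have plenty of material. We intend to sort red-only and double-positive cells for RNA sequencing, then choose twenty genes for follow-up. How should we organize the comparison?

Hold off on sequencing until you know what the red-only gate contains. Your cassette occupies the intron separating the tat/rev coding exons, which can starve the reporter of Tat for transcription and Rev for RNA export. Cells fully able to support expression would then be sorted as latent, and your gene list could describe how cells cope with a faulty vector.

First, and most importantly, rebuild with the cassette after both second exons, near where env meets nef. This costs you Nef. Use a separate internal deletion to keep env nonfunctional, leaving the splice sites, Rev response element, polypurine tract and 3′ LTR untouched.

Second, run parallel transfections of the parent and both reporters. Measure spliced tat/rev against gag by RT-qPCR, followed by each transcript alone. The downstream position can also disturb their balance.

Third, titrate both reporters in each donor. Calculate activity as double-positive cells over all mCherry-positive cells, and fit it against total infection by Deming regression, as both are measured imprecisely. More inoculum means a smaller latent share, so compare only overlapping ranges and sort from similarly infected cultures.

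Fourth, extend the cultures beyond five days. With a sound reporter, many cells that are dark on day three may simply be late.

Fifth, add Tat and Rev separately in trans. Expect Tat to increase activity and weaken its dependence on dose, and Rev chiefly to restore GFP after stimulation. Test PMA with ionomycin too. Weak induction alongside scarce tat/rev RNA implicates the construct, even if adding a histone deacetylase inhibitor rescues it.

Finally, sort the persistently silent and active cells from the validated reporter, and compare expression within donors.

Support for this placement rule is limited and not consistent across groups, which is why your own RNA and rescue checks matter. Nef loss may also affect primary cells, so confirm any Nef-related candidates with a Nef-retaining reporter validated against its parent.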